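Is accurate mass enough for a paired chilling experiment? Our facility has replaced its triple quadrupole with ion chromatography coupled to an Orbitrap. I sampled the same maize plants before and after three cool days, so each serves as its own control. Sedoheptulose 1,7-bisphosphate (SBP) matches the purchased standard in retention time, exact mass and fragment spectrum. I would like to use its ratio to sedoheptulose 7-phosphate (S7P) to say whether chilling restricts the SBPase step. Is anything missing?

You still need to know how much of that peak belongs to the photosynthetic cycle. In maize, most measured SBP can remain unlabelled in ¹³CO₂, enough to inflate the ratio roughly sixfold. The cause could be real SBP in a separate pool or a compound that mimics it. Exact mass distinguishes neither a second pool nor an isomer.

Pairing does not rescue the comparison. A steady background would mask changes in active SBP, and a shifting one could imitate them. How the background responds to conditions is untested, so check both warm and chilled plants.

1. Supply humidified air containing ¹³CO₂ at ambient concentration, keeping each group at its own light and temperature.
2. Freeze-clamp unshaded leaves at intervals between ten seconds and sixty minutes. Collect unlabelled controls too.
3. Integrate every isotopologue of SBP, S7P and several other cycle intermediates, and correct for natural abundance.
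4. Calculate enrichment as E = Σ(i × mᵢ)/n. Here mᵢ is the fraction with i labelled carbons, and n is the carbon number, seven for both compounds.
5. Compare plateaus, expecting most intermediates to reach about three quarters or more. If all are low, check gas delivery and photosynthesis. If SBP keeps up, use its total. If it stalls while its product S7P labels strongly, some signal comes from outside the cycle.
6. Take each active fraction as f ≈ 1 − m₀ at the plateau. Check that it roughly equals E divided by the enrichment of well-labelled intermediates.
7. Report both the total ratio and (SBP × f_SBP)/(S7P × f_S7P). The latter is a reasoned estimate that assumes full turnover of the active pool and no labelling of the rest.
8. Run any profile analysis with and without SBP, and keep the conclusions common to both.

If you cannot label, do step 8 and call the ratio unvalidated. Even after correction, showing that SBPase controls flux requires changing its activity and measuring assimilation.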